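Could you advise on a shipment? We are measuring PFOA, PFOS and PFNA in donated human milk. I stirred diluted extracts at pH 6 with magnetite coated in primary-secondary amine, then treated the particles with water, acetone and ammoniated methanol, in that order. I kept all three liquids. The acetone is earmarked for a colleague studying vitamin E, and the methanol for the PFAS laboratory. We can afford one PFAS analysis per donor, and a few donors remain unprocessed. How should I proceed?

Send the acetone to the PFAS laboratory, in polypropylene vials with no PTFE liners or other fluoropolymer packaging. Your sequence would suit a weak anion-exchange cartridge, which holds PFAS until base arrives. These particles, however, release most long-chain PFAS into plain acetone within 30 seconds. The later methanol probably holds only the remainder and could make exposed donors look clean.

Vitamin E probably entered the acetone too. Give your colleague separate milk or a measured share of that eluate. If neither can be spared, agree which analysis takes priority.

The evidence comes from one laboratory's particles, and the split between successive fractions is inferred. Before committing donor material, run blanks and spiked and unspiked control milk through your sequence, and measure every fraction. Add labelled standards after elution for this check, since earlier addition conceals losses. Absolute recovery is 100 × (amount found − unspiked amount) / amount added, allowing for the aliquot taken.

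For the remaining donors, remove the fat before loading:

1. Add labelled standards to 2 g of milk. Extract with 2 mL of water, 2 mL of acetonitrile containing 0.1% formic acid, and 1 g of sodium chloride.
2. Centrifuge, hold the supernatant at −20 °C for an hour, and filter out fat and protein.
3. Dilute 1 mL twentyfold with water and adjust to pH 6, because the surface loses its positive charge near pH 8.
4. Vortex with 20 mg of particles for ten minutes and collect them magnetically. Extra sorbent or time can reduce recovery.
5. Sonicate in 2 mL of acetone for 30 seconds and keep the liquid.
6. Remove the particles, evaporate almost to dryness under nitrogen, and redissolve in 200 µL of methanol.

Aim for corrected recoveries of 70–120% with relative standard deviations below 20%. Test separately before adding short-chain PFAS or neutral precursors.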